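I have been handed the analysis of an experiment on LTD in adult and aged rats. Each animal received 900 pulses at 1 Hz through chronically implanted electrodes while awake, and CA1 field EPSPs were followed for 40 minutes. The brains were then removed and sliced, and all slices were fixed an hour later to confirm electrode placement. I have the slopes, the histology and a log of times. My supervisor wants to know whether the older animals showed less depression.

These numbers arise when a train weakens synapses and the field EPSP slope falls relative to its baseline. The result depends on the state of the tissue when the train arrives. In acute slices, that state changes for hours after cutting, with LTD emerging more slowly in aged tissue. An early comparison can then show a deficit that later vanishes, even at matched times. For such recordings I would induce at five to seven hours and check for a plateau in each age.

Here the trains and all the measurements happened in awake rats, before any brain was removed. The hour that the slices spent waiting for fixative cannot have influenced slopes that were already recorded. I have no reason to model time since dissection or ask for delayed repeats.

I will confirm electrode placement and baseline stability, then calculate 100 × (1 − slope at 30–40 minutes / baseline slope) for each rat. I will compare ages with the animal as the unit and report the difference and its confidence interval. If the older rats show reliably less depression under this protocol, I will say so.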